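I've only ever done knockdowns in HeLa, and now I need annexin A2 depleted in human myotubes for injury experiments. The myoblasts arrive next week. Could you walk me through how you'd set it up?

I'd use siRNA with RNAiMAX, much as in HeLa, but transfect after fusion has begun. Myoblasts depleted of some annexins can fail to fuse, so this reduces the chance that losing A2 alters differentiation and confounds your injury results.

First expand the myoblasts in the supplier's growth medium, splitting before 70% confluence, and freeze plenty of early vials. Run one trial differentiation to learn their timing. Plate on Matrigel-coated gridded imaging dishes, since myotubes peel off bare glass, and at about 90% confluence switch to DMEM with 2% horse serum, or the recommended differentiation medium. Fusion usually starts within two to three days.

At that point, transfect with 25 nM siRNA. For a 35 mm dish holding 2 mL, combine 50 pmol siRNA and 5 µL RNAiMAX in 250 µL Opti-MEM, wait 10 minutes, and add to antibiotic-free medium. Change the medium gently the next morning. Use two independent ANXA2 siRNAs and a nontargeting control, and pilot 10, 25 and 50 nM.

Annexin A2 is abundant and fairly long-lived, so blot at 72 and 96 hours, aiming for at least 70% depletion. Confirm by immunostaining, because unfused cells contribute to the lysate, and costain myosin heavy chain to compare fusion and width. If knockdown is weak, transfect again after 48 hours. If the myotubes detach before the protein falls, transfect about eight hours after the medium switch instead, and recheck fusion. Inducible lentiviral shRNA is the fallback, particularly for immortalized cells.

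For laser injury, use about 2 µM FM1-43 in HEPES-buffered saline with 2 mM calcium, and include a calcium-free dish to show what failed repair looks like. Aim for 15 similarly sized myotubes per condition in each of three differentiations, with the dishes coded.

Partial knockdown can leave many short traces ambiguous, so record each myotube's grid position and score the fraction missing an hour after wounding. Detachment doesn't always track failed repair, so check that clear dye failures predict loss, unwounded neighbors stay attached, and remaining cells exclude propidium iodide. If this becomes your main endpoint, aim for about 100 myotubes per condition across five differentiations.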